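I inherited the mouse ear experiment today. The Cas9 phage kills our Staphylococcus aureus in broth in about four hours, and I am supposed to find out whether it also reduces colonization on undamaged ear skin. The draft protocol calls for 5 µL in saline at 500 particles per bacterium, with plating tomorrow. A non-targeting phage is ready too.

That drop could dry within 15 minutes, yet killing takes hours. The cells must build Cas9 themselves and probably need to stay hydrated, so even this dose could do nothing despite adsorbing. I'll mix each 5 µL into 20 µL of sterile, antimicrobial-free hydrogel, check compatibility, and leave it wet on the ear. Non-targeting and phage-free controls get identical gel. The drying explanation is unproven, so I'll keep saline groups for both phages. First I'll check that ears stay moist for four hours, and use more gel if they don't.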